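When should a culture be harvested? Immunologists comparing T cell receptors often read an activation marker after a night of stimulation. The marker climbs towards a ceiling, so by morning a weak receptor can match a strong one that would have outscored it at four hours.

Microbiologists seeking the precursor of the brown pigment pyomelanin can also arrive too late. It is plentiful at first colour but nearly gone from dark cultures, probably through oxidation. In both cases, the evidence fades while the experiment runs.

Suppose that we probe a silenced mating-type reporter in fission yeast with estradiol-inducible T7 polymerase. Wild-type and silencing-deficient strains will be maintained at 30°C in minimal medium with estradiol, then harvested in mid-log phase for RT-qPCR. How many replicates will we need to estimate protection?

Replicates cannot correct a bias that they all share, and these cultures all have days of exposure in which a gap can close. The silenced reporter corresponds to the weak receptor, and the harvest to the dark culture, although here a signal would be gained rather than lost. We risk a precise underestimate.

In budding yeast, silenced HMR represses T7 transcription about 200-fold two hours after galactose is added to raffinose cultures, but under threefold with permanent induction. Fission yeast silences differently, so check for a similar leak first.

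1. Grow three independent cultures per strain without estradiol.
2. Sample, induce, and sample again at 0.5, 1, 2, 4 and 8 hours.
3. Compare with continuously induced cultures, where a leak should lower the ratio.
4. Choose a time when the unsilenced signal is strong and the silenced one near baseline, and set replicate numbers from the scatter there.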